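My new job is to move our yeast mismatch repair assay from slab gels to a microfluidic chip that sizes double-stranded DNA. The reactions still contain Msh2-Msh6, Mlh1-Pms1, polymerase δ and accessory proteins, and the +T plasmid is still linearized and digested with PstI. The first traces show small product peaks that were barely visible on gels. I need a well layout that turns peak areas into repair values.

Better sizing cannot tell me how a fragment arose. PstI nicks unrepaired +T sites on the insertion-free strand, so a nearby Mlh1-Pms1 nick opposite yields the same peaks without synthesis. I'll pair each sample with a well missing only polymerase and subtract its percent cleaved. Msh2-Msh6 stays in, or those nicks would vanish.

Wells lacking Msh2-Msh6 won't be subtracted, since polymerase δ may displace more strands there and exaggerate background. To check mispair dependence, I'll reserve wells for binding-defective Msh2-Msh6(F337A), which still curbs displacement.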